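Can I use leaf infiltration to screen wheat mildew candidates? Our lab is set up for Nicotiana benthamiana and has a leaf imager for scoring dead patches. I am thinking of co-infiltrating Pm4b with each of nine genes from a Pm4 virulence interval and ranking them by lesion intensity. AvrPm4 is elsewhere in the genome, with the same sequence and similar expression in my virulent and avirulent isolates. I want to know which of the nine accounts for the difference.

You need to change both the combinations and the plant. With an unchanged trigger outside the interval, you should be looking for a gene that prevents death. Pm4 virulence maps to such a gene, SvrPm4, and ranking candidates by killing cannot find it.

Simply adding AvrPm4 to your infiltrations will not help. Pm4 with AvrPm4 does not kill N. benthamiana leaves, so there would be nothing to rescue. The pair does kill wheat protoplasts.

Use protoplasts stably overexpressing Pm4b if you can get them, with YFP fluorescence as the survival readout. Set up reporter alone, AvrPm4, each candidate allele, and AvrPm4 with each candidate allele. Take alleles from both a virulent and an avirulent isolate, and match DNA totals using GUS plasmid.

A hit is brighter than the AvrPm4 wells only with the virulent allele. SvrPm4 behaves this way when the GBR_JIW2 and CHE_96224 versions are compared. Its mechanism is unresolved, but you can read the assay without knowing it. Move the screen into wheat cells and include the AvrPm4 combinations on the first plate.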